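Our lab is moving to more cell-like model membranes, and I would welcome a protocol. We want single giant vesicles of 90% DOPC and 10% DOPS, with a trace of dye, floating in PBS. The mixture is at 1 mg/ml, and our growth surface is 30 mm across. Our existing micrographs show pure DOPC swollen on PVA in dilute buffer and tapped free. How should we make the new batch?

The switch to PBS is what should change your routine. At that salt level, DOPC swells into a crowded layer of attached hemispheres, so tapping yields tightly packed clusters instead of the singles in your micrographs. Plan on depositing little lipid and detaching it with gentle flow. The evidence is qualitative and concerns DOPC alone. Because DOPS is charged and may behave differently, build a check into your first run.

1. Prepare two plasma-cleaned glasses by spin coating with 5% PVA of roughly 145,000 molecular weight. Dry both for 30 minutes in a 50°C oven.
2. Coat each uniformly with about 9 µl of your mixture. This comes from multiplying 1.3 µg/cm² by your 7.1 cm² and dividing by 1 mg/ml. The light coat is meant to keep growing vesicles apart.
3. Remove the solvent under vacuum for no less than two hours, then swell each film for around an hour in 1 ml of PBS, making sure it is covered.
4. Examine each surface, and refocus a few micrometers above it, noting whether you have domes or distinct spheres.
5. Harvest your main chamber by gently moving 200 µl in and out of a tip held just clear of the film. Protect it from knocks.
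6. Tap only the second chamber, well away from the first, as your comparison.
7. Using cut tips, place the harvests in separate wells that have had five minutes of 3 mg/ml beta-casein to stop rupture on the glass.
8. Count single, clustered and defective vesicles in equivalent fields, and let those counts guide the routine for this mixture.

You are aiming for isolated vesicles of approximately 10–100 µm with no visible flaws. Should the pipetted sample still cluster, lighten the lipid coat next time. Small vesicles or internal tubules mean you should handle it more delicately. Avoid breaking up clusters by sonication, which causes those very defects and adds debris.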